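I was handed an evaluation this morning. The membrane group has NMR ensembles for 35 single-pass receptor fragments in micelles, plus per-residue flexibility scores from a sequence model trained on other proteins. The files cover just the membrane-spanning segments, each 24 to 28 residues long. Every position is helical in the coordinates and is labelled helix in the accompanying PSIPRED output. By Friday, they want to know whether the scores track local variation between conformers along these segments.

The main job is to correlate score with local RMSD within each segment, and here I can read that correlation directly.

I would hesitate if these were globular domains. There, loops tend to vary more than strands and helices, so a model can earn a correlation just by recognizing secondary structure, and I would require it to beat a predicted coil > strand > helix ranking. But every position in these files is helix, both observed and predicted. That ranking would give all residues the same value, and its correlation would be undefined. Telling loops from helices cannot contribute anything, so I'll do the ordinary analysis.

First, I'll confirm that residue numbering agrees between the scores and coordinates, and that a larger score means more flexible. If the output is an order parameter, I'll use 1 − S².

Second, I'll superpose the conformers in sliding ten-residue windows and average each residue's RMSD over the windows that include it. That keeps a slight bend in the middle from appearing as large movement at the ends.

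Third, I'll rank the scores and RMSDs within each segment, give ties their average rank, and take the Pearson correlation of those ranks. This yields 35 Spearman coefficients. I won't pool residues, because overall spread depends partly on how each ensemble was calculated.

Fourth, I'll report the median and interquartile range, with a Wilcoxon signed-rank test against zero. Individual coefficients will be noisy, since the segments are short and neighbouring residues are not independent.

Finally, I'll plot any strongly negative cases and look for an explanation, such as a disulfide or a bound molecule.

If the coefficients are consistently positive, I'll tell the group that the model tracks local ensemble variability along these helices. Spread also depends on restraint coverage, so claims about the size or speed of motion would need relaxation data.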